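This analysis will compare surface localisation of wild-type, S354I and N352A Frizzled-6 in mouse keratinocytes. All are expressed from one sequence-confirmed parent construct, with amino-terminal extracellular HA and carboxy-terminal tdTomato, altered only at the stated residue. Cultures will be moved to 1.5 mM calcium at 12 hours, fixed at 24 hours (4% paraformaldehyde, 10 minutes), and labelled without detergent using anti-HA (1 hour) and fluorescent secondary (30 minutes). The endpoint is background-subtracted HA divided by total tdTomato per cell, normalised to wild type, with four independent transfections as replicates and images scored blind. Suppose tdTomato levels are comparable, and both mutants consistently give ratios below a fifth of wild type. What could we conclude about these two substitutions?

Let's draw the receptor with HA outside the cell and tdTomato inside. Without detergent, the antibody reports accessible extracellular HA, while tdTomato reports fusion protein anywhere in the cell. If the substitutions had no effect on localisation, we would expect ratios near wild type, so we need to ask what else could remove over four-fifths of the signal.

Could the mutants have a missing or unrecognisable HA tag? That would mimic a trafficking defect, but all three share a confirmed parent and differ only at residues hundreds of positions from the tag. The tdTomato signal shows that translation reaches the far end, and HA is a short linear epitope that needs no particular fold. Two separate substitutions would each have to hide or remove most of it on an otherwise normally delivered receptor, which is very unlikely.

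Could fixation let antibody inside? Paraformaldehyde can make some cells leaky, but labelling internal receptor would raise the signal from a retained mutant and shrink the difference. It would not create this deficit. Comparable tdTomato also rules out poor expression as a reasonable explanation.

Now let's look at the positions. Asparagine 352 and serine 354 fit the N-X-S pattern for N-linked glycosylation, provided residue 353 is not proline. Either substitution would destroy that site, giving us an economical explanation for their shared behaviour.

We can conclude that each substitution strongly reduces steady-state surface localisation of Frizzled-6 in these keratinocytes, to below roughly a fifth of wild type per unit of expressed protein. The likeliest mechanism is loss of glycosylation at N352, with impaired folding or export from the endoplasmic reticulum. The ratio alone does not establish that mechanism or separate poor delivery from faster removal, so we would follow up with glycosidase band shifts and an endoplasmic reticulum co-stain.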